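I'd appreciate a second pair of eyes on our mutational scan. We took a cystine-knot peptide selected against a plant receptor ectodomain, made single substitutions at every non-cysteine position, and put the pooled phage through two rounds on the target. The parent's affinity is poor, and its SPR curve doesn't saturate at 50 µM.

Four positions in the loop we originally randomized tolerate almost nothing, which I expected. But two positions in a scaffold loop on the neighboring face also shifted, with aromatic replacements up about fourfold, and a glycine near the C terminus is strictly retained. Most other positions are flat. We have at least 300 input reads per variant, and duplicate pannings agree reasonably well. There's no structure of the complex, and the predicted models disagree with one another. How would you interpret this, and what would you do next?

The four intolerant positions are probably your binding core, and the aromatic gains suggest that the neighboring loop lies close enough to the receptor to make new contacts. That loop is your best opportunity for affinity. The glycine is more likely needed for folding, and the flat positions are probably exposed or not yet contributing.

Your counts and duplicates make sampling noise unlikely, but enrichment also reflects display and stickiness, a particular concern with aromatics. Fourfold over two rounds is only about twofold per round and doesn't translate directly into affinity. I would proceed in this order:

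1. Pan the same pool on an antibody to a display tag, an unrelated ectodomain with the same fusion partner, and blocked support. Real contacts should matter only on your target. Tag capture corrects for display, but can miss misfolded disulfide isomers.

2. Make the parent, the best aromatic at each site, the double mutant, a core knockout and the glycine-to-alanine variant. Compare them by phage ELISA at matched display. Also put the knockout into the double mutant, since binding that survives suggests stickiness or a different binding mode.

3. Build the next library in parallel. Fix the cysteines, glycine and original binding loop, since a parent this weak has little binding to spare, and randomize five or six positions in the neighboring loop with an aromatic bias at your two sites. Aim for 10^9 transformants.

4. Select for three or four rounds with counterselection on target-coated beads, staying multivalent on p8 because monovalent display can lose weak binders. Then move about ten improved clones to p3. From those with ELISA signals above twice background, build and select p3 libraries with the original loop about 50% parental at each position. If none is detectable, continue on p8.

5. Make five to ten winners as free peptides, and check for one dominant, fully oxidized species by LC-MS before SPR. Check your parent preparation too, because misfolded material could partly explain its weak binding.

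If the aromatic gains prove nonspecific, extend the original loop or mature another hit family. I would set the models aside for now and attempt a structure once binding reaches low micromolar or better.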